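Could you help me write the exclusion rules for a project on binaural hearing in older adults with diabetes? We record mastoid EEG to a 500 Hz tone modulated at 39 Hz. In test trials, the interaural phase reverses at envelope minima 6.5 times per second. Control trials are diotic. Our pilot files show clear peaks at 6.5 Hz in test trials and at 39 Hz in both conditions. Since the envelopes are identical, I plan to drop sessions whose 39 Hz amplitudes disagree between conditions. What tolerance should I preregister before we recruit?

Change the modulation to 78 Hz before choosing a tolerance. Your switching response is not sinusoidal, and its sixth harmonic lands exactly on 39 Hz. Although an isolated phase change can briefly suppress the envelope response, expect regular switching to make that peak modestly larger. Your rule could therefore exclude people for having strong binaural responses. By 78 Hz, the harmonics have largely faded.

1. Pilot the new rate, keeping 6.5 switches per second. Interleave diotic trials with equally large phase jumps that are identical in both ears.
2. Cut epochs containing whole switching cycles, and average complex spectra before taking magnitudes.
3. Inspect 71.5 and 84.5 Hz in both conditions. If these sit at the noise floor, base your tolerance on the repeatability of the diotic 78 Hz amplitude.
4. In your existing files, compare any peaks at 32.5 and 45.5 Hz with the 39 Hz difference between conditions. If the sizes are similar, grade those sessions by nonharmonic noise and artifact rejection rates.

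The overlap is certain, but its role in the increase has not been tested directly, so keep these pilot checks.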